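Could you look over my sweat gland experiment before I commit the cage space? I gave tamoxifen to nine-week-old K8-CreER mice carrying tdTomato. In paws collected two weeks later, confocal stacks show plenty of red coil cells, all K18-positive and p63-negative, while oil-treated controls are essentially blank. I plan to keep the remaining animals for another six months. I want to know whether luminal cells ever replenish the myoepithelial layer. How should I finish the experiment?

Keep your cohort and run the chase as planned. Adult induction causes trouble with K15-CrePR, whose promoter appears to become active in both coil layers as glands mature. Even brief dosing then marks long-lived myoepithelial cells, which is why luminal tracing with that line calls for induction at postnatal days 5–9. You are using a K8 driver, and your starting label is luminal, so you have no reason to begin again with pups.

Reports on driver specificity vary between labs, so document yours mouse by mouse. In the stacks you already have, divide the number of red p63-positive coil cells by the total number of red coil cells.

Give no more tamoxifen, and house the oil-treated controls separately until the same final age. At harvest, repeat the staining and calculation, keeping coil, duct and epidermal counts apart. If red myoepithelial cells exceed what the baseline and spontaneous recombination could explain, you have evidence for a luminal contribution. If label stays luminal, conclude that the marked cells kept to their own layer under these conditions.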